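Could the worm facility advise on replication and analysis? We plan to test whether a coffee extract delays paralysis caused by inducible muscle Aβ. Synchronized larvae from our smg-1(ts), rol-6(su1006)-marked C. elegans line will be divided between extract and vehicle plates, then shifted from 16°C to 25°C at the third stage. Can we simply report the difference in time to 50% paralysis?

With a movement assay in animals whose marker alters movement, we first ask whether that marker could be mistaken for the treatment. For that, it has to differ between the groups. Rollers paralyze later than intestinal GFP strains with the same construct, for example, and can look falsely protected beside them.

All your larvae come from one line, so whatever delay accompanies rolling is already in the vehicle baseline. The ordinary subtraction is appropriate.

Allow three populations per treatment, totaling over 100 worms, and at least three runs. Score every two hours, beginning 12 to 18 hours after upshift according to your line's onset. Plot the fraction not paralyzed, read off the halfway times, and report extract minus vehicle for each run.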